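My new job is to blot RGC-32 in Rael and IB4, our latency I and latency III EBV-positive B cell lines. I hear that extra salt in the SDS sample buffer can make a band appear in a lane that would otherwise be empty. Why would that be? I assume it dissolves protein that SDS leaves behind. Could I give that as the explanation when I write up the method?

I can count on the effect: 300 mM NaCl uncovers a weak RGC-32 band in latency I cells and boosts the latency III band. Better solubilization is the likely reason, but improved loading, sharper bands or more efficient transfer could also explain it. My write-up should therefore just say that salt improves detection.

Whichever explanation is right, leaving it out risks calling Rael negative when it is merely low. I'll lyse both lines in 4% SDS sample buffer containing 300 mM NaCl, starting with the first pellets.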